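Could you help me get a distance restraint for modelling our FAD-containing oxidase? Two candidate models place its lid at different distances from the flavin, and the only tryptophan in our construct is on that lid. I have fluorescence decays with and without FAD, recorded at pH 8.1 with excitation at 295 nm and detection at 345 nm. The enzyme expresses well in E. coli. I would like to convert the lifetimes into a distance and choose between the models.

Your distance will only describe the lid if the donor light comes from the lid. Protein tyrosines sometimes ionize near pH 8, and tyrosinate absorbs at 295 nm and emits at 340-345 nm, exactly where you detect. Your lifetimes could mix several sites.

1. Replace the lid tryptophan and measure that variant at matched concentration, pH and settings, with and without FAD. This is the decisive control. If emission is negligible, keep tryptophan as the donor and go to step 5.

2. If it emits, titrate its absorbance at 295 nm against pH alongside free tyrosine, fitting the ionized fraction as 1/(1 + 10^(pKa − pH)). A transition near 8 supports tyrosinate without proving it, so check purity, folding and flavin changes. Subtracting this variant's signal is only approximate, because mutation can alter the background.

3. Label the lid with 7-azatryptophan. Grow a tryptophan auxotroph carrying your construct, wash the cells, starve them for about 30 minutes, and add the analogue before inducing.

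4. Excite at 310-320 nm and collect near 380 nm. Confirm that unlabelled oxidase gives no band and that labelling preserves activity and kinetics.

5. Fit the donor's anisotropy decay to r(t) = r₀exp(−t/θ). A θ near 1 ns indicates a mobile side chain, while one matching whole-protein tumbling indicates a fixed one.

6. Measure the donor lifetime with FAD (τDA) and without it (τD). Calculate E = 1 − τDA/τD and R = R₀(1/E − 1)^(1/6), using the half-transfer distance R₀ for the donor you actually used.

7. Cross-check E from the enhancement of flavin emission, since removing FAD may change the structure.

8. Report a range if the donor is fixed. R₀ scales with the sixth root of the orientation factor κ², and the customary 2/3 assumes free rotation. A value of 0.02 would roughly halve your distance.

Choose a model only if the resulting range excludes the other.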